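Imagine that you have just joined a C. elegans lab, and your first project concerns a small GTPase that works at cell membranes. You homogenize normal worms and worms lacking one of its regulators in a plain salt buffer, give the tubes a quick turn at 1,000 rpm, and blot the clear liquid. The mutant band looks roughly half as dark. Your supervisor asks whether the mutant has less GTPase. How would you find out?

Most of us would repeat the blot and normalize to tubulin. But every repeat discards the same evidence. With no detergent present, that quick spin is a fractionation, and the mutant may simply put more GTPase in the pellet.

So boil whole worms in SDS and blot them unspun to learn how much is there. Then, from your ordinary preparation, resuspend the pellet to match the supernatant's volume, boil both in sample buffer, and load equal volumes. Pellet signal over their sum gives the share you were discarding. If that rises while the total holds, the protein moved.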